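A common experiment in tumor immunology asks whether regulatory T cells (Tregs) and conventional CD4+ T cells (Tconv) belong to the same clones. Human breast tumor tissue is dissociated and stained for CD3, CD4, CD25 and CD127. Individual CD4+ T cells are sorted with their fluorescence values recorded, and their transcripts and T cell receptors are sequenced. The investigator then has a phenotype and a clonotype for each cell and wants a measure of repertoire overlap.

A hasty analysis can report sharing between lineages that is really sharing between two Treg-like populations. The error comes from assigning CD25+CD127+ cells to Tconv, as is reasonable in blood. In breast tumors, these double-positive cells can resemble activated Tregs despite retaining CD127, and they can take part in much of the clone sharing with Tregs. Deleting them is also unsatisfactory, because it hides a possible intermediate.

Begin by defining three populations: CD25-negative cells with any CD127 level, CD25+CD127-low cells, and double-positive cells. Regard the last as provisionally Treg-like.

Next, test that assignment against both other populations from the same tumor. Look for FOXP3, CTLA4 and TIGIT, the tumor Treg genes CCR8 and LAYN, and the activation genes TNFRSF4 and TNFRSF9. These should distinguish double-positive cells from Tconv, though not necessarily from Tregs. IL7R should be detectable but lower than in Tconv. High CD40LG, TCF7 and ANXA1 without the Treg program would favor conventional identity. Examine the CD127-low Treg gate too, since cells with little FOXP3 and abundant CXCL13, PDCD1 and IFNG have uncertain regulatory identity.

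For each patient, calculate all three pairwise Morisita–Horn similarities as 2Σpq / (Σp² + Σq²), where p and q are a clone's frequencies in the two populations. List the clones common to all three, and sum the within-Treg frequencies of clones shared with each other population. Pool populations only as a sensitivity analysis.

Finally, compare the sharing with measured sort impurity. Contamination of 1–3% can explain a clone that dominates one population but is rare in another.

The evidence for this pattern comes from few tumors, which makes the expression check necessary. It should not be applied to blood and needs verification in other cancers. Expression does not demonstrate suppression, and shared clones do not reveal a direction of conversion.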